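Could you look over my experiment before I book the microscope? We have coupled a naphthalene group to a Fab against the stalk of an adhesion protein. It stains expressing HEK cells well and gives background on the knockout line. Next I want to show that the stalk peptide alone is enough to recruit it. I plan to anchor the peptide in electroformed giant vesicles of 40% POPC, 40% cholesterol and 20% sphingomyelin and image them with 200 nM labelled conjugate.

Your cholesterol-rich vesicles lack the sugar coat that probably keeps the knockout cells clean. Cholesterol favours sticking by aromatic conjugates, so you could see recruitment without any stalk. Add DSPE-PEG2000 as a substitute coat. About 3 mol% is a reasonable guess, but evidence is limited, so try 0 to 5 mol% in peptide-free vesicles at 200 nM Fab. Measure rim intensity over background on at least 20 vesicles each, and keep the lowest level where conjugate and unconjugated Fab agree. Then introduce the stalk, requiring signal to disappear when its key residues become alanines.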